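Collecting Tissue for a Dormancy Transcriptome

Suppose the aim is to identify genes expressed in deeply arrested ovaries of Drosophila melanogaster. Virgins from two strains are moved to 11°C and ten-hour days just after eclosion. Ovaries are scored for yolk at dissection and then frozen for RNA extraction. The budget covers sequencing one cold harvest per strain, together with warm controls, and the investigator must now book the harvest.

Locate each strain's yolk minimum first, and sequence tissue from that date. Score four independent groups of ten females at weeks 0, 1, 2, 3, 4, 6 and 9, counting those with any chamber at stage 8 or beyond. Expect yolk in around half at one to two weeks, in the fewest near three, and in around half again by six to nine despite unbroken cold. An early or late harvest therefore mixes arrested and yolk-forming ovaries, blurring the expression profile. These estimates derive from one laboratory, so let the pilot decide.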